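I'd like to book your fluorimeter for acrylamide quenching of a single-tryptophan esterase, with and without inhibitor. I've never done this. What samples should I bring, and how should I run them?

Bring about 10 mL of esterase at 2 to 5 µM (absorbance below 0.1 at 295 nm), freshly spun, plus 50 mL of matching buffer, concentrated inhibitor and its solvent. You'll also need fresh 5 M acrylamide in buffer and some N-acetyltryptophanamide (NATA) as a fully exposed reference. Acrylamide is neurotoxic, so wear gloves and weigh it in a hood, or buy a solution without bisacrylamide.

Use 1 mL in a suitable quartz cuvette at 25 °C, exciting at 295 nm and scanning from 310 to 420 nm with slits around 3 nm. Add acrylamide in ten 5 µL steps, reaching about 0.24 M, mixing gently each time. Run triplicates with saturating inhibitor and with solvent alone, and titrate matching blanks. Book a day, and check first whether the inhibitor absorbs or fluoresces.

Subtract the blanks and correct for dilution. Acrylamide absorbs at 295 nm, so also multiply by 10^((Aex + Aem)/2), using absorbances at your excitation and emission wavelengths for your path lengths. Plot F0/F at a fixed wavelength against acrylamide concentration. The slope is the Stern-Volmer constant, and if the plot curves upward, fit the initial linear part.

A smaller slope with inhibitor suggests shielding, but a shorter lifetime does the same, so measure lifetimes if the inhibitor itself changes the brightness appreciably. If you work near pH 8 or above, check that a tryptophan-free variant barely emits before assigning the change to your tryptophan, since tyrosines occasionally ionise there and add emission near 340 nm, even with 295 nm excitation.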